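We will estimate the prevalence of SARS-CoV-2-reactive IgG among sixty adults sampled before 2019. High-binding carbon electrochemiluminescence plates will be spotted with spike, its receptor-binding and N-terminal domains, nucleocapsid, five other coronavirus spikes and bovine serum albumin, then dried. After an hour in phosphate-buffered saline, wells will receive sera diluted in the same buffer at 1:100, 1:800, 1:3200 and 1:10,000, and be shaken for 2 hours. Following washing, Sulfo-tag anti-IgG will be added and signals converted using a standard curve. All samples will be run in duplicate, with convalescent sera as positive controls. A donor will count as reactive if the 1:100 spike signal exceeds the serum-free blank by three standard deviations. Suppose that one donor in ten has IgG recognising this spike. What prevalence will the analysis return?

The obvious expectation is about six reactive donors out of sixty, or 10%. That requires sera without spike antibodies to read like the serum-free blank, so we must consider how much IgG will simply stick to the plate.

Here it will be a great deal. The carbon is high-binding, and neither the buffer soak nor the diluent contains blocking protein or detergent. Serum at 1:100 holds roughly 100 µg/ml of IgG, some of which will adsorb to unoccupied surface and be detected by the anti-IgG. The blank contains no human IgG, so its mean and scatter will set a cutoff that almost any serum can exceed. Duplicates and convalescent controls will not correct this, although signal on the albumin spot should expose it.

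We should block the plates, use a diluent containing protein and detergent, set the cutoff against negative sera, and confirm positives by competition with soluble spike. As written, the analysis will return a prevalence near 100%, mostly reflecting nonspecific binding.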